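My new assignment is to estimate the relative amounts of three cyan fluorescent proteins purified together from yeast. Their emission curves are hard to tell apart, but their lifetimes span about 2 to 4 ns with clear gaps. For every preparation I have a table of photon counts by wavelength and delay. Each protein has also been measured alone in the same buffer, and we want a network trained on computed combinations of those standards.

I need the network to attend to how fast the light fades. Once the standards are combined, I will cut the weak, noisy spectral edges and rescale every surviving wavelength to start at one, using the same cutoffs for the yeast preparations. Simply dividing by the table's largest count would retain subtle spectral cues that may shift in real preparations. A minor protein could then read as absent while computed test mixtures look perfect. This is only a lightly tested default, so hand-mixed proteins at known ratios should decide between the two treatments.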